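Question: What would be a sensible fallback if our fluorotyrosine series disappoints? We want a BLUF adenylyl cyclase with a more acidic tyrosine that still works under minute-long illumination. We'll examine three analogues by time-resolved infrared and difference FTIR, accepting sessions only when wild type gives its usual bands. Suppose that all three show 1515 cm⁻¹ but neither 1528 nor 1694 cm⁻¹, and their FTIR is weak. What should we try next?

Best answer: People will tell you to realign the instrument, but normal wild-type bands in the same session make that unnecessary.

Ask instead whether you would have observed failure at all. You want cumulative performance, and would have measured an instantaneous yield and an increment. A barely perceptible yield can go a long way when its product outlasts the interval between excitations. An increment can be slight because much of the response has already happened.

With a lit state lasting seconds, your minute of light could activate far more cyclase than the missing 1694 cm⁻¹ band implies. Protein resting in a lit-like form could also mute the FTIR. Moving on to new analogues might mean abandoning the one you wanted.

Although that account is still a hypothesis, a variant with just these spectra can have a kcat/KM comparable to wild type's. So stay with the same three proteins. Record visible absorption in darkness and under sustained light, and take even a 5 nm flavin red shift seriously, though it is only about a third of the normal one. Then, shifted or not, assay each under continuous illumination with varied ATP, fitting kcat and KM, and compare dark rates with wild type. Order new analogues only if those measured activities fall short.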